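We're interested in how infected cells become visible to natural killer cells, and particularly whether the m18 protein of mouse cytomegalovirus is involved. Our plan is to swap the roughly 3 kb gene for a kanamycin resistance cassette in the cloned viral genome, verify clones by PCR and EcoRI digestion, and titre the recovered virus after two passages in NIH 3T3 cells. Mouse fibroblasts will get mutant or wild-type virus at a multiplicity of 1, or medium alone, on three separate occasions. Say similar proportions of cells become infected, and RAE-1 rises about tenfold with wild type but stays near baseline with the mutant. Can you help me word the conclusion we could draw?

I'll start with what the deletion removes. Along with the m18 protein go 3 kb of DNA and any overlapping transcripts or regulatory sequences, and the cassette could affect neighbouring genes. PCR and EcoRI digestion check structure, so they wouldn't reveal this. To explain your result, though, a disturbed element would have to account for nearly all the induction while m18 contributed little. That is possible, but loss of m18 is the likelier explanation, so I would simply word the claim around the locus.

Next I follow the virus into the cells. A weak mutant stock could give less RAE-1, but you titre it and find similar proportions infected. At a multiplicity of 1, roughly 60% should be infected, and small differences around that cannot erase a tenfold rise.

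Finally, RAE-1 must be made and, if you measure it by staining, reach the surface. Viral proteins such as m152 hold some back, but both viruses carry those genes, and I see no particular reason for retention to increase so sharply in the mutant.

I would write: "Deletion of m18 largely abolished the approximately tenfold induction of RAE-1 in MCMV-infected mouse fibroblasts despite comparable infection rates, indicating that the m18 locus is required for this induction under these conditions." You can add that this implicates the m18 protein in inducing a ligand for the NK receptor NKG2D. Complementation would firm up the assignment to the protein, while sufficiency and effects on NK recognition remain separate questions.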